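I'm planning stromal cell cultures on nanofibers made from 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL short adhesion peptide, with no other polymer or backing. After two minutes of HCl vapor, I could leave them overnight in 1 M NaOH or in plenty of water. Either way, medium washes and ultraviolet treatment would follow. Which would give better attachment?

The usual objection is that strong base eats fibers, but that concerns polyesters, and your cured PVA keeps its fiber diameter and pore size.

What matters more is that your active ingredient enters a long bath with no dependable attachment to its support. A bath cannot tell contaminants from useful molecules, and the least firmly bound leave first. Cell biologists meet this when isolating nuclei: the regulator YAP1 washes out while the histones that package DNA stay put, so the preparation looks fine and YAP1 seems hardly to have been there.

Your mat will look fine too, while its peptide drains into the water. You would see attachment no better than on plain PVA and probably order more peptide, which wouldn't help.

Use the NaOH, and don't sneak in a rinse with water or medium beforehand. As the first soak after curing, it retains blended peptide without any separate coupling. This is a practical finding for your formulation, with no known mechanism. Give the dry mats 12 hours at 1 M and room temperature, taking care with the corrosive solution, then wash with medium until the pH stays at its fresh value. To check the benefit, seed NaOH-treated mats with and without peptide, wait a few hours, and shake at 50 rpm for 10 minutes before counting attached and floating cells.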